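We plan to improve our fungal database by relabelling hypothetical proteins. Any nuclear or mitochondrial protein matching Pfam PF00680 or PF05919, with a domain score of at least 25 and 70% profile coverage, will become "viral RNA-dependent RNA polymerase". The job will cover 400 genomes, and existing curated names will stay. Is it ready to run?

Short chance matches are the usual concern, but your coverage requirement deals with those.

I am less comfortable with copying a model's title onto everything it detects. If its training set mixes two families, full-length members of either can match convincingly. These two profiles have been built from alignments containing reverse transcriptase (RT) relatives as well as RNA-dependent RNA polymerases (RdRps). Fungi have plenty of such relatives in retroelements and mitochondrial introns, so you would risk publishing false viral labels for others to copy. In a permissive search, the overcount can be about tenfold.

Hold the job, because no score against these profiles alone proves that a protein is viral. First draw a tree from each source alignment. Where RdRp and RT groups both appear, train a separate profile on each, and subtract every hit's RT bit score from its RdRp bit score. Use known RTs and RdRps withheld from training to decide how small a difference is too close to call. Rename only clearly positive proteins that lack a strong BLAST match to RT and pass two more tests, such as a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp.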